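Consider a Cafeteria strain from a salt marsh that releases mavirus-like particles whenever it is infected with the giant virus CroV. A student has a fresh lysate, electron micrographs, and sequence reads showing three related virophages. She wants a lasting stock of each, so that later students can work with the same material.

A mavirus-like virophage exists both as a free particle and as DNA integrated in its host's genome. The particle reportedly loses infectivity on freezing, whereas the integrated form can be frozen in living cells and reactivated. The student should therefore archive carrier clones. Her original strain is unsuitable, since it may release a different mixture each time.

1. Filter the lysate twice at 0.22 µm, as one pass leaves some CroV. Keep it at 4 °C and use it within two weeks.
2. Add several doses to a host lacking inducible virophages, without CroV. For a week, transfer 1 ml into 20 ml of medium every second day.
3. Assay washed cells by qPCR for polymerase B, since integrase also occurs in inactive remnants. With a host reference gene and a one-copy calibrator, copies per genome equal 2^(−ΔΔCt). Otherwise, use standard curves.
4. Select cultures at 0.1–0.3 copies per genome, where most carriers should hold a single copy.
5. Seed several 96-well plates at 0.3 cells per 200 µl well. Screen after a week, expecting a few positives per plate.
6. Cryopreserve positives and unmodified host by a tested protocol. Keep CroV refrigerated, renewing it every few months.
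7. For recovery, expand thawed cells to 7 × 10⁵ per ml and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Once at least 90% have died, filter twice and count DNase-resistant genomes, which can overstate infectious particles five- to tenfold.
8. Amplify the usually small yield once in unmodified host, with CroV at MOI 0.1 and virophage at 0.01 or lower, because excess virophage inhibits CroV. Harvest as before and refrigerate.

Neither freezing damage nor recovery after years is well documented. Test frozen vials with replicate inductions, using CroV-infected unmodified host as the negative control. Confirm CroV dependence, and sequence the products to learn which variants were captured.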